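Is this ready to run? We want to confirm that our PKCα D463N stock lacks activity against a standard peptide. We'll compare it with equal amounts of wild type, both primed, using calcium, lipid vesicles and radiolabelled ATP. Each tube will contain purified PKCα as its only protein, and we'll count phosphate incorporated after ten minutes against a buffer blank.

A solitary mutant does make me pause, since edits can break more than intended. Mutating a kinase's partner-binding SH2 pocket, for example, possibly damages an activating contact as well. D463N itself binds ATP over 1,000-fold more weakly than wild type and can lose cellular functions that inactive D463H keeps. Labs differ on that, so for a rescue experiment I'd have you check both, with measured affinities.

But wrongly crediting catalysis requires an outcome that some other function could produce. Your tubes contain no partner proteins, and the readout is phosphate transfer itself. Go ahead with D463N alone, subtract the blank, and report its activity relative to wild type at the ATP concentration used, since weak binding could hide residual activity when ATP is low.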